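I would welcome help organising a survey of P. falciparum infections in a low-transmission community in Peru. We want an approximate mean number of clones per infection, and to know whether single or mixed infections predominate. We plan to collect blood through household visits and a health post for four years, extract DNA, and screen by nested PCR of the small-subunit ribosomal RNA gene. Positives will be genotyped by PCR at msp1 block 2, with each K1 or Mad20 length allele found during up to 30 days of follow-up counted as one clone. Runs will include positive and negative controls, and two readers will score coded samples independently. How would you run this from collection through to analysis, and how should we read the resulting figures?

Blood-stage parasites are haploid and msp1 is a single-copy gene, so each clone contributes one block 2 allele, distinguished by family and length. Counting alleles gives a minimum number of clones, because two that share an allele look like one.

Could that sharing distort your answer? It only hides clones in infections that are actually mixed, and under low transmission these are usually a minority, mostly with two clones. As a rough illustration, if 25% of infections had two clones and a third of those pairs matched, you would see 17% mixed and a mean of 1.17 instead of 1.25. Even with half matching, you would get about 1.13. For an approximate mean and a judgement about which kind predominates, the marker is adequate.

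Collect blood the same way at households and the health post, recording participant, date, symptoms and treatment, and refer positives for care. Extract and screen with your controls, keeping PCR setup apart from amplified products. Genotype with family-specific primers, including RO33 if it circulates locally, and fix the size bins and scoring thresholds beforehand. Have your two readers score the coded samples, and repeat any on which they disagree.

Group each person's samples within the 30-day window as one infection, using a consistent sampling schedule and counting each distinct allele once. Divide the summed allele counts by the number of successfully typed infections. Report that mean, the proportions with one, two or more clones, and the allele frequencies, with confidence intervals that allow for repeat infections in the same person. Break the figures down by year and collection route.

I would expect a mean a little above one. A result such as 1.2, with about 80% of infections showing one allele, would mean that single-clone infections predominate and that the true mean is modestly higher than your count.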